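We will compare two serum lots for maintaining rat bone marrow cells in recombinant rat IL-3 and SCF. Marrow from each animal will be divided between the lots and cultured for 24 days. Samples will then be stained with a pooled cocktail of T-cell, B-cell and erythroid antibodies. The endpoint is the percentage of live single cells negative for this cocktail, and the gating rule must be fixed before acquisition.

Twenty-four days in IL-3 favors mast cells, whose nonspecific antibody binding would look lineage-positive against a fluorescence-minus-one gate. For each lot, we will therefore gate above the dim population in a fully stained tube whose lineage antibodies are replaced by controls matched for isotype, fluorochrome and concentration. Samples and controls will receive Fc block plus heparin, titrated to reduce background while preserving fresh marrow positives. Because the evidence is qualitative and from mice, we will check, using an extra heparin-free isotype tube, that the dim events are FcεRIα-positive and decline with heparin.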